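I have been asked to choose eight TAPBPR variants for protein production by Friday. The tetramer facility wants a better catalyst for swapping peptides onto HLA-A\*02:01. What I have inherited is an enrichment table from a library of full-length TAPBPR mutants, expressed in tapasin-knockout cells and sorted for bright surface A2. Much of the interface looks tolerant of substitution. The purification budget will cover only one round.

The facility needs activity on folded A2, so did this sort select for that? Not reliably. With its own anchor and tail, even TN6 rescues, although it has lost binding to folded MHC-I. Chaperoning of nascent chains is the likely, though unproven, reason. Buying the top eight could mean buying poor editors.

I will ask to delay the order and move the library's luminal domains onto the HLA-G transmembrane domain so that they reach the surface.

First I need wild type and TN6 with each anchor, scored as (mutant − vector)/(wild type − vector). I expect native TN6 to be high and chimeric TN6 near zero, but our line may differ. If chimeric TN6 rescues, I cannot select for editing this way.

Otherwise I will sort again, favoring tolerant positions and substitutions enriched more strongly than in the old table, and check candidates for total and surface TAPBPR. Then I will purify eight. The facility gets whichever shows the steepest increase in peptide-loading rate with concentration, provided it beats wild type.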